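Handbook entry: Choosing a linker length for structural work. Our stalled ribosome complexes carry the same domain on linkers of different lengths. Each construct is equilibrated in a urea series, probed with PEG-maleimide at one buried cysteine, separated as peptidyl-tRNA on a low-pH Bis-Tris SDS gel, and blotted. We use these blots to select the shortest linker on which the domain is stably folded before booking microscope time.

1. Run each series without PEG-maleimide to map the peptidyl-tRNA. Despite SDS, it can migrate faster after intermediate urea concentrations. Its size and range must be checked locally, as the shift is known from only one protein system.
2. Digest a portion of every incubated sample with RNase A and run it alongside. A level free-chain row shows that the dip depends on tRNA and should not be scored as cleavage or unfolding. Remaining unevenness suggests incomplete digestion, proteolysis or gel distortion.
3. Box the resolved bands individually in the labelled series. Fixed-height boxes can miss signal, distort the midpoint and select the wrong linker.
4. Calculate f = labelled/(labelled + unlabelled) from exposures in the linear range, because these intensities report folding.
5. Fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], baseline a, amplitude b and midpoint C. Stay below about 3 M, since ribosomes dissociate. That range constrains the denaturant dependence m poorly, so assume the isolated domain's value.
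6. Compare constructs by their unfolding free energy, mC.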